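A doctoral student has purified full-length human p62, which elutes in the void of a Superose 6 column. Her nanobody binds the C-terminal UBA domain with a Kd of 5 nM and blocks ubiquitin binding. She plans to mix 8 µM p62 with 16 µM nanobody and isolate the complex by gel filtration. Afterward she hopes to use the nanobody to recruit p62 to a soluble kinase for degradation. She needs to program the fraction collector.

**1. Most people would first collect just the void. Why is that risky?**

A UBA binder can disrupt oligomers despite an intact PB1 domain, making p62 elute much later.

**2. What should she do instead?**

She should collect everything and look for full-length p62 near, or slightly before, a separately run assembly-defective K7A/D69A mutant. Only one nanobody is known to behave this way, so hers needs testing.

**3. What would disruption mean for her degrader?**

It might clear only densely clustered targets. For a soluble kinase, she should seek a binder that preserves oligomers.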